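A genome assembler would naturally assume that sorting sequence into two parental copies preserves all of it. One program, however, keeps only the stretches that align, discarding distinctive ends and understating how much the copies differ. Comparing lengths before and after reveals the loss.

Brain imagers delete frames corrupted by movement, then may judge quality by average motion in the frames retained. That figure can look acceptable however many were deleted. In both fields, the loss needs its own measurement.

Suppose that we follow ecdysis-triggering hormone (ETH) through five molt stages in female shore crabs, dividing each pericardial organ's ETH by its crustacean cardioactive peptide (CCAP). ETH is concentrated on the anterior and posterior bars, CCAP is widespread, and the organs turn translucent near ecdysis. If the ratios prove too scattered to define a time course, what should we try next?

The bars are the distinctive ends, and CCAP is the quality figure that overlooks their removal. Mixing complete and torn organs would produce such scatter, and would drag the mean down near ecdysis, when tearing is easiest. Adding crabs could turn that bias into a convincing dip.

Losing the bars can mimic about 95% depletion, and dividing by CCAP cannot repair it, because a recovery control must be located with its target. Next, compare complete and deliberately trimmed intermolt organs, to see whether they span the scatter. Then repeat the series, scoring bars before extraction, excluding incomplete organs on anatomy alone and reporting exclusions at every stage.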